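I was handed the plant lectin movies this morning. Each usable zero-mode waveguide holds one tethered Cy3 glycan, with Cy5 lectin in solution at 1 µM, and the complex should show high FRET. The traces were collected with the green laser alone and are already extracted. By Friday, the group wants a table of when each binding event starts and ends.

My first instinct is to threshold A/(A + D), but what else could raise the acceptor, A? At this concentration, lectin may stick to the wells and glow even under green light. That would lift the ratio without touching the donor, D, giving me false events. A constant subtraction won't remove a wandering signal, and a hidden Markov model of the ratio would be fooled too.

I need to insist that the donor drops. After correcting background and bleed-through, I'll look for red drift over flat green stretches and cut out frames where the donor goes completely dark. For each glycan, the median of the upper donor plateau will be D0. Then I'll compute **M = A × (D − D0)²**.

Wells differ in brightness, so each trace gets one threshold of its own. I'll try a fifth of its bound M, provided that clears the noise, and tabulate the crossings.

I have no error rates for this score, and it could miss shallow donor drops. I'll inspect the waviest traces for opposing steps and request a nonbinding glycan control with 1 µM labeled lectin.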